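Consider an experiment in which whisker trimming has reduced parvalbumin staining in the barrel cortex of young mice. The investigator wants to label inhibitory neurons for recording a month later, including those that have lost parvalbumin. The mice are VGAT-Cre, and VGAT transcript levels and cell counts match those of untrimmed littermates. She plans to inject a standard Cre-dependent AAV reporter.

Access becomes uncertain when a treatment silences the gene that drives Cre. Labeling then depends on whether Cre remains in the affected cells, which calls for Cre staining at the injection age and prompt delivery of a fast vector. Here, however, Cre comes from the VGAT gene, whose expression is intact. Losing parvalbumin does not interrupt that supply, so there is no retention window to establish. She should inject the AAV as planned, allow the usual weeks for expression, run her ordinary specificity and leak controls, and record from the labeled neurons.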